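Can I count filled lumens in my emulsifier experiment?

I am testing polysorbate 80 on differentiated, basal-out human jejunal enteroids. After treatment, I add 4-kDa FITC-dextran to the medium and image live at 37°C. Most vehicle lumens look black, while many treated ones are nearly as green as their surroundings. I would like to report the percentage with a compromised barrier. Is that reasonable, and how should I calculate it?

Yes, counting filled lumens is appropriate here.

The case where it can go wrong involves Lucifer yellow. Differentiated basal-out enteroids can actively move that small dye into their lumens, probably through BCRP, so intact ones light up and you have to test retention. You used 4-kDa dextran, which that pump does not carry. You can read its entry as leakage in the usual way.

Here is how I would run the analysis.

First, check polarity in a spare sample with actin or ZO-1 staining. Put any small, round, thin-walled enteroids in their own category, because they may leak from immaturity regardless of treatment.

Second, give every well the same dextran concentration in medium containing calcium. Use a clean stock with minimal free fluorophore, and keep the probe in the bath while imaging.

Third, take sections through the middle of about 40 enteroids per condition at matched times, for example over 90 minutes. Select them in transmitted light so that fluorescence does not influence your choice, and hold laser power and gain fixed.

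Fourth, divide each lumen's mean intensity by that of the medium beside it. Sealed lumens should stay near background, and open ones should move toward a ratio of one.

Fifth, make a positive control by adding more EDTA than there are divalent cations in the medium. Image after 30 minutes, when those lumens should have filled.

Finally, place your threshold between the vehicle and EDTA distributions. Report 100 times the number above threshold divided by the total scored, separately for each independent culture.

Labs have had mixed results with enteroid permeability probes, so make sure those two controls separate in your hands. Also state the probe size in your conclusion. Dextran can miss small defects, so a black lumen only establishes that the barrier excludes a molecule that large.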